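A dairy microbiologist might assume that two strains which digest themselves equally slowly in buffer at 30 °C do not differ in this respect. But those conditions may simply ask too little of them. In detergent-free buffer at 37 °C, a gap can appear, possibly reflecting a difference in their membranes.

Young mice can be misjudged too. On perfectly fresh bedding, pups often stay motionless instead of approaching their mother, probably because the place is unfamiliar. A little litter from home releases the behaviour. In each case, a tidy standard test lacks a condition needed to reveal what is being measured.

**Worked case**

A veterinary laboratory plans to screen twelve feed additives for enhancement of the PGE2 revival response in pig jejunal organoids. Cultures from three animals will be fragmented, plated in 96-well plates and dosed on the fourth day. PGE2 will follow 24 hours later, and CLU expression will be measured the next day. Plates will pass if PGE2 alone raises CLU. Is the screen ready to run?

The four-day wait may remove the equivalent of the warmth or the home smell, namely the YAP activation that follows fragmentation. Additives that depend on it would be scored as inactive. The match is imperfect, because this signal needs no adding: the experimenter has to catch it before it fades.

Mouse small intestinal organoids provide it for about 72 hours. There, melatonin strengthens the PGE2 response if started on Day 1 and fails if started on Day 3, probably because it can only sustain existing activity. PGE2 alone succeeds at both ages, so the proposed pass criterion cannot detect this failure.

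Whether pig cultures behave alike needs checking first. Follow nuclear YAP daily through Day 4, and pilot melatonin early and late, with equal exposures and age-matched controls. If YAP declines, dose the screen before it does.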